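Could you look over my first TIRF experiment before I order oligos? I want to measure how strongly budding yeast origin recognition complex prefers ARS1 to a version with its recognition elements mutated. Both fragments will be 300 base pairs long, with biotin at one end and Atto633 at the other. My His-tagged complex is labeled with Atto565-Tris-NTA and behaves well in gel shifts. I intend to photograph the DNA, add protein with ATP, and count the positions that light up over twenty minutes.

The usual routine is to map the DNA, bleach it, and subtract binding measured on empty surface, but that cannot correct for sticking to the DNA's own dye. Atto633 has been reported to attract the very label you are using, and bleaching leaves a product that may still stick. False hits on both fragments would make your complex look less selective. I would cut the dye off before the protein goes in.

1. Order the Atto633 primer with an NdeI site about six bases from its 5′ end, and keep biotin on the other primer. Cutting will release the dye on roughly ten nucleotides.
2. Verify that each fragment is cut just once, with the entire footprint and its flanks on the biotin side.
3. Load and map ARS1, then load and map the mutant in the same field. Include fiducial beads, and keep exposures short so that spots lost later reflect cutting.
4. Add NdeI with the lasers off and the stage untouched. Choose the dose and time beforehand by following spot loss to a plateau beside a no-enzyme chamber. Aim for about 95% removal.
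5. Flush out enzyme, fragments, and digestion buffer. Take another image, correct drift, and discard any spot that still glows.
6. Start the movie, inject your complex with ATP, and score arrivals at the stored coordinates. Let your measured offsets set the radius, which can be around 40 nm with precise registration.

Stain a spare digested chamber to make sure the DNA stays put. Also try both labeled complex and free Atto565-Tris-NTA on cut and uncut mutant DNA. The evidence for sticking is qualitative, covers one dye pair on polystyrene, and does not establish what happens after bleaching. If cutting changes nothing in your hands, you can leave it out.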